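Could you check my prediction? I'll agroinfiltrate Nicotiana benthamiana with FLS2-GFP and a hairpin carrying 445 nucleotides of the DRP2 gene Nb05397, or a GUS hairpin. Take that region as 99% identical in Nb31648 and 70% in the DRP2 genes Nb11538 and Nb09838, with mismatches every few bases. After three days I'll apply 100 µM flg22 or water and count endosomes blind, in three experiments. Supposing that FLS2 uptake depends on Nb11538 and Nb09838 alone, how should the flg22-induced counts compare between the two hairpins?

Your comparison turns on which transcripts the hairpin can reach. Hairpin silencing works by dicing the double-stranded region into small RNAs of about 21–24 nucleotides, which need close pairing to their targets. Its specificity therefore depends on related genes lacking long, nearly identical stretches. That often fails in an allotetraploid like N. benthamiana, and at 99% identity you should expect Nb31648 to be silenced along with Nb05397.

The concern is whether silencing also reaches Nb11538 and Nb09838. Overall identity can hide a conserved block, but you specify mismatches every few bases. At 70% identity, a typical 21-nucleotide guide would carry about six mismatches, including some in the seed and central regions needed for recognition and cleavage. To change your counts, such guides would have to deplete these two dynamins enough to limit uptake within three days, which is unlikely.

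Secondary small RNAs could in principle spread beyond the 445 nucleotides into a better conserved part of the transcript. However, that spreading is mostly a feature of transgenes and is usually weak on endogenous messages, so I would not expect appreciable knockdown by this route. Any general effects of Agrobacterium or hairpin expression are shared by your GUS control.

If uptake depends on Nb11538 and Nb09838 alone, the flg22-induced counts should be about the same with the two hairpins. Both should show a clear rise in FLS2-GFP endosomes over their low water baselines, because the pair you silence is dispensable under your assumption and the required pair remains expressed. Gene-specific RT-qPCR, with primers outside the hairpin region, would confirm that pattern and show that an unchanged count was not simply failed silencing.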